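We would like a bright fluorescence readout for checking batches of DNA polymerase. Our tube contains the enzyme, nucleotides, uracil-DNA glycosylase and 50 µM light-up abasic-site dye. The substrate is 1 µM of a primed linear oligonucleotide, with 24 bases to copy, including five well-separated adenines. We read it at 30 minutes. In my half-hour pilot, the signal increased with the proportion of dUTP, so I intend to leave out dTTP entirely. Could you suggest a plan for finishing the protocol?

Go ahead with full replacement. The time to doubt a high dUTP fraction is when a short pilot is used to plan hours of rolling circle amplification with excision and dye in the same tube. There, high fractions lead for something like 100 minutes, but fractions under about 2% can eventually outshine them. Your polymerase reaches the end of a linear template after 24 bases, so there is no prolonged accumulation of DNA to make up for sparse labeling. At 1% dUTP, most of your products would carry no label.

Finish the protocol in the ordinary way.

1. Keep the reading at 30 minutes. Your pilot already matches that duration, so its ranking applies directly.

2. Note the dye requirement. Five positions on 1 µM substrate provide at most 5 µM abasic sites, leaving dye in tenfold excess. The separation between those positions should also limit quenching between neighbors.

3. Confirm the recipe with triplicates at 0, 50 and 100% dUTP, calculated as dUTP/(dUTP + dTTP). Hold that sum, the other nucleotides, the glycosylase and the temperature at your pilot values.

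4. Record the full half hour, subtract the mean of the dUTP-free tubes and compare the final readings. Adopt 100% if it remains brightest, as expected.

5. Dilute a trusted polymerase batch to find a range in which the 30-minute signal is proportional to the amount of enzyme. If all the primers are extended well before the reading, a weak batch could look as good as a strong one.

6. Test each new batch within that range, alongside the trusted batch and a tube without polymerase. Set your acceptance limits from repeated runs of the reference.

Recheck the fraction if you change the template, type of enzyme, dye or nucleotide concentration. For the assay you describe, you need neither an overnight time course nor a search among very low fractions.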